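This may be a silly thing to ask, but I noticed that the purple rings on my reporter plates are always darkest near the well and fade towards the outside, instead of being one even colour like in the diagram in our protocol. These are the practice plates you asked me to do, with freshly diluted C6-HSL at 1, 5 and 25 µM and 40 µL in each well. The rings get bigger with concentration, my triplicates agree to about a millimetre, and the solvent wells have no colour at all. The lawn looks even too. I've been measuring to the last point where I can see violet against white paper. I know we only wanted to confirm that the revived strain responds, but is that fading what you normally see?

Yes, that fading is completely normal. C6-HSL diffuses out from the well, so nearby cells get the most signal and make the most violacein, while those further out make less. The diagram just simplifies that gradient.

Rings that grow with concentration, triplicates within a millimetre and colourless solvent wells show that the revived strain is responding properly, so there's no need to repeat anything.

Your way of measuring is fine too. Keep the lighting and incubation time the same between runs, since both affect where the edge appears, and note whether your diameters include the well. Photograph these plates beside a ruler as a reference for later batches, and you're ready to move on to real samples.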